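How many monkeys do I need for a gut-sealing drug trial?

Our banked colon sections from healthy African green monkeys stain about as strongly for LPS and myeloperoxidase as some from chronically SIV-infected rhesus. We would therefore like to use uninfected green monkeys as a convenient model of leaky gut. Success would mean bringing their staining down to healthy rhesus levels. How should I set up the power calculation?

Hold off, because there may be no leak to treat. Green monkeys can normally show that much colonic staining while their epithelium remains unbroken and their peripheral nodes stay almost free of LPS. Rhesus levels are therefore an unsuitable target. Establish your colony's own healthy range, since existing evidence is limited. Then measure the percentage of epithelial length damaged using claudin-3, and stain axillary nodes for LPS and E. coli. Power a trial only around animals that exceed the green monkey baseline and show both breaks and spread beyond the gut.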